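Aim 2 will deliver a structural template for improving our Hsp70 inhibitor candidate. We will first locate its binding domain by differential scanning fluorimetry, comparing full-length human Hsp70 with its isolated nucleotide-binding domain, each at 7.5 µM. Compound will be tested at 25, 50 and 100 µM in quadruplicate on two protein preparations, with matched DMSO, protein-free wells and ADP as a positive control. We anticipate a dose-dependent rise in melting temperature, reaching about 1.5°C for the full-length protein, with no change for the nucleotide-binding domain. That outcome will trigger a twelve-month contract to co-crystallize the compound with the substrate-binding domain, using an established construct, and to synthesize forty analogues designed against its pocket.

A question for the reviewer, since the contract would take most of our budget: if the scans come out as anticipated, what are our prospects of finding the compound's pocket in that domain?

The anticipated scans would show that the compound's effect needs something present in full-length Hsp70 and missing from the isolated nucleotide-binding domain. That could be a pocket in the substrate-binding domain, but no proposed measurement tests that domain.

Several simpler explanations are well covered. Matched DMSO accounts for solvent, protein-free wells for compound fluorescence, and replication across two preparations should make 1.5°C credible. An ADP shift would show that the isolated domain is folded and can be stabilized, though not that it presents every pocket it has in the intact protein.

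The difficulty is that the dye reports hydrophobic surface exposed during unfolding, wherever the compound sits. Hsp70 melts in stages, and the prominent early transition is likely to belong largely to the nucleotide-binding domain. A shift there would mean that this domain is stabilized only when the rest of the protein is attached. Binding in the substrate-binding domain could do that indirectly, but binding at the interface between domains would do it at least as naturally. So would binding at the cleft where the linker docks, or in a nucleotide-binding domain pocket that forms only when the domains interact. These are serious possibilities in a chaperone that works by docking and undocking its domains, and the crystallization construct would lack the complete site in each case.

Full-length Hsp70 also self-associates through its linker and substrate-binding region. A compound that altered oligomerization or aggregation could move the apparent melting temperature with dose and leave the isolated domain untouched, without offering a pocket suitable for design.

What, then, would a molecule with no specific site do in this assay? Hsp70 recognizes its clients through hydrophobic surfaces that the isolated nucleotide-binding domain lacks. At 100 µM, a greasy or detergent-like molecule might coat those surfaces loosely and move the melting temperature by a degree or two. The effect would grow with dose, repeat across preparations and vanish on truncation, which is the whole anticipated result.

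These scans would therefore leave the existence of a pocket unproven, and should not trigger the contract. Add a concentration-matched detergent such as CHAPS to both constructs to see whether it mimics the compound. Its effect must be measured here, since the size and direction of detergent shifts differ between proteins and laboratories. Then make funding conditional on saturable, roughly one-to-one binding by surface plasmon resonance, using the crystallization construct so that a positive result also answers the interface and oligomerization concerns. If the response keeps climbing past what one site could hold, report a domain-dependent interaction with no evidence of a specific site, and keep the money.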